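A nickel column is meant to capture proteins by their histidine tags. Some fusions with positively charged peptides flow straight through despite being soluble, possibly because the tag is hidden. Mild detergent treatment can improve their capture.

In electron microscopy, certain antibody fragments appear only on lone subunits of the HIV envelope protein, as though they broke the assembly apart. More probably, neighbouring subunits cover their site in closed assemblies. In both readings, I see failed binding that needn't mean a missing target.

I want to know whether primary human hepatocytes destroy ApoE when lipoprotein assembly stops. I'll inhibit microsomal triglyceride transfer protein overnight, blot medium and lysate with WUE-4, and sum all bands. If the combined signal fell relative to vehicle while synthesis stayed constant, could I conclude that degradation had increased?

My balance sheet counts accessible sites, so any newly concealed ones will be entered as losses. WUE-4 stands where the nickel or fragment did, and sialic acid may be the obstacle. I could invent a degradation pathway. Unlike a neighbouring subunit, though, this sugar stays attached in detergent.

WUE-4 under-reads sialylated ApoE on denaturing gels, and this inhibition increases sialylated ApoE in these cells' medium. I'll split every medium and lysate, including vehicle, for an hour at 37°C with neuraminidase or buffer, before adding SDS. After checking that more enzyme adds no signal, I'll total the digested values per culture. Only a deficit that survives digestion would justify pursuing degradation.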